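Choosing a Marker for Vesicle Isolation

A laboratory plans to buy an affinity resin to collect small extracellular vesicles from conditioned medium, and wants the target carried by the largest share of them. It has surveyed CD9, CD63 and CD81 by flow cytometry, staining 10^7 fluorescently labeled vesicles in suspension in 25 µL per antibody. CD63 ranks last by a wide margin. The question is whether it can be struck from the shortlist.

The ranking is usable only after each stain has been tested against reaction volume and vesicle input. In 25 µL, CD63 can register about a quarter of its 100 µL percentage while CD81 and CD9 hold steady, which is enough to reorder the list. Calculated antibody excess is no safeguard, and twice the concentration may not help. The mechanism is unresolved, because a larger reaction both dilutes the vesicles and provides more antibody for each.

1. Begin with 10^7 vesicles. Use CD63 at 10 µg/mL in 100 µL (1,000 ng), CD81 at 5 µg/mL in 25 µL (125 ng), and CD9 at 2.5 µg/mL in 25 µL (62.5 ng).
2. For every marker, set up both volumes across 2.5–20 µg/mL antibody and 2.5 × 10^6 to 10^7 vesicles. Include an isotype at each concentration, since background can grow with dose.
3. Mix in darkness for 45 minutes at room temperature.
4. Wash on a 300 kDa filter. Alternatively, fix in 4% paraformaldehyde for 30 minutes and wash at 500 × g for 20 minutes, checking recovery by counting. Fixation must follow staining, as the reverse order can depress CD63 and inflate CD9.
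5. Trigger on vesicle fluorescence with aborts below 5%. Counts should track dilution, detergent should abolish positives, and antibody alone should yield few events.
6. Select the least costly condition that no increase in volume or antibody, and no reduction in vesicles, improves. Judge by percentage positive, because intensity can stay flat as the percentage moves.
7. If cost matters, scale vesicles and volume down together and verify agreement with the full reaction. Then rank the markers.

The starting values rest on one melanoma line and one antibody per marker, and need rechecking elsewhere. Even 100 µL may leave CD63 incompletely labeled. These conditions have not been established for bead capture, so the chosen resin needs its own recovery test.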